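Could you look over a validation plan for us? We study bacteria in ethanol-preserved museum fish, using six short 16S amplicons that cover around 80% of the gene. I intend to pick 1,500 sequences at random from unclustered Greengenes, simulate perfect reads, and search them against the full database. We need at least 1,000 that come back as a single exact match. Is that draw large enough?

Expect only about 600. Most Greengenes entries have a near-identical neighbour differing solely outside your reads, so six regions give roughly 40% uniqueness, versus 20% for V4, despite much smaller ambiguous groups.

First, extract your read-covered bases from the entire database, group identical patterns, and calculate p, the fraction of entries that amplify and are alone. Then choose the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 1,000, for 99% assurance. If you cannot count yet, p = 0.39 requires about 2,720 draws. Your primers may do worse, so budget about 3,030, using 0.35.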